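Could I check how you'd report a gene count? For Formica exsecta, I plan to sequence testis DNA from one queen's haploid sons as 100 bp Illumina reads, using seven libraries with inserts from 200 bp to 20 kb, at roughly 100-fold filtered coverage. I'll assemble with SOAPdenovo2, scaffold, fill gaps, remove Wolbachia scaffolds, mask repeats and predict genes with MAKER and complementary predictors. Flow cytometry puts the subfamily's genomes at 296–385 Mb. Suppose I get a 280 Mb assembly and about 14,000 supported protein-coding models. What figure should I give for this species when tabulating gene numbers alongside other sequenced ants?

Let's follow the material through and see where we could gain or lose genes. Haploid sons each carry a complete chromosome set, and pooling them gives us essentially just the queen's two haplotypes. That limits the variation that might assemble as false duplicates.

Next, library preparation and short reads leave some sequence unassembled. Our 280 Mb is about 73–95% of the subfamily's flow cytometry range, so should we scale the count up? That would give roughly 15,000–19,000, but only if the missing DNA were as gene-rich as the rest. With 100-fold coverage and inserts up to 20 kb, we mainly lose satellites and other repeats. The range also isn't a measurement of this species, so we have no basis for scaling.

Then we have the cleanup. Removing Wolbachia scaffolds could discard ant genes on mixed scaffolds, so we should inspect those, and masking could hide some members of repetitive gene families. Prediction can also split or merge genes, particularly tandem odorant receptors. We would need about 1,400 net errors to move the total by 10%, and nothing here suggests a distortion that large peculiar to this assembly. Other ant annotations share these limitations, and our count is within their usual range.

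So we tabulate about 14,000 predicted protein-coding genes, using the exact number of loci with isoforms counted once. We list the 280 Mb assembly size and annotation method beside it, and avoid reading small differences between species as biological gains or losses.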